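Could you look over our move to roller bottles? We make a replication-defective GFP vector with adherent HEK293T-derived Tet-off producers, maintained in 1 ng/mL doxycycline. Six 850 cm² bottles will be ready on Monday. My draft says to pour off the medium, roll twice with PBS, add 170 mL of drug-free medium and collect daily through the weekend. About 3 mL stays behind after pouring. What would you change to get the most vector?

Delete both PBS steps. These cells grip plastic weakly, and they must stay on a moving wall all week. Rinsing tends to give a smaller, less repeatable total, probably because it loosens the sheet.

Refilling removes enough repressor by itself. The residual concentration is the starting concentration × retained volume / (retained + fresh volume). Yours is 1 × 3/173, or about 0.017 ng/mL, excluding drug inside the cells, and Tuesday's change lowers it again.

1. On Monday, drain each bottle gently.
2. Immediately run in 170 mL of warm, doxycycline-free complete medium, slowly and away from the cells.
3. After 24 hours, discard that medium and replace it.
4. Collect and refeed at 48 hours, then daily until the sheet is shedding substantially.

Record infectious titer and floating cells each day. Judge each bottle by summing titer × volume across harvests and dividing by 850 cm².

The supporting evidence is narrow, and the gain in roller bottles is unknown. If production starts late despite intact sheets, compare replicate rinsed and unrinsed bottles over the full week.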